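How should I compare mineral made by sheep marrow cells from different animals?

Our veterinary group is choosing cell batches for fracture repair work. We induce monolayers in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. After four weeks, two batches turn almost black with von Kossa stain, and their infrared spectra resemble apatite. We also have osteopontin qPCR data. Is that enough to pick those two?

Not yet, because your batches probably experienced different phosphate concentrations. Alkaline phosphatase frees phosphate from β-glycerophosphate at a rate that changes between individuals and as cells mature, and each medium change resets the level. Free phosphate alters osteopontin expression, while too much can cause precipitation that still stains and looks convincing by infrared.

I would supply the phosphate directly. This recipe comes from limited work with human cells, and other labs report mixed outcomes, so test it on your sheep cells first.

1. Combine about four parts 0.3 M dibasic sodium phosphate with one part 0.3 M monobasic to reach pH 7.4, then sterile-filter.
2. Add 1 mL per 100 mL of final medium, using low-glucose DMEM with 10% serum. This adds 3 mM, for about 4 mM in total. Leave out β-glycerophosphate.
3. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, which are workable rather than optimized amounts.
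4. Try doses on either side of 3 mM. As a rough guide, precipitation becomes possible when total calcium times total phosphate exceeds 5.5 mM². Matrix inhibitors permit some excess, so aim near 8 and stay well short of 20.
5. Induce confluent cells on gelatin-coated plastic for 28 days, making medium weekly and feeding twice a week. Keep induced wells without extra phosphate as qPCR controls.
6. Test spent medium to see whether phosphate holds steady.
7. Rinse and fix using Tris-buffered saline, since phosphate buffers contaminate the assay. Scrape into 1 M HCl, leave for 48 hours at 37 °C, and spin down.
8. Assay calcium by o-cresolphthalein complexone and phosphate by malachite green, and report both with their molar ratio.

Bone is near 1.63, whereas a ratio approaching 1 points to nonspecific precipitate, however black the well. Protein-bound ions also contribute, so identifying the mineral phase requires X-ray diffraction.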